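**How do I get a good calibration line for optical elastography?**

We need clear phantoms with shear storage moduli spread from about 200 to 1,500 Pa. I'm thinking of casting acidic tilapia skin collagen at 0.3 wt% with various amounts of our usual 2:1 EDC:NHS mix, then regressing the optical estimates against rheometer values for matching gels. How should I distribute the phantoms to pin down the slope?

**Best answer:** A well-determined slope needs widely separated standards, so change that mix to 10:1 EDC:NHS. At 2:1 or 1:1, this collagen offers a shorter stiffness interval and responds nonlinearly to dose. Casting extra phantoms won't lengthen the interval.

Use 22 mM EDC with 2.2 mM NHS for a low standard near 150 Pa, 50 with 5 for one near 800 Pa, and 100 with 10 for one near 1,500 Pa. Those are final concentrations. Doubling the top dose only gets you to about 1,650 Pa.

Chill the collagen and an aqueous EDC/NHS/NaCl solution on ice, combine without neutralizing, and cure in the molds overnight at 25 °C. Soak in six changes of PBS, 40 minutes per change.

Your batch might land elsewhere, so measure triplicates on the rheometer at 37 °C after 24 hours, verifying G′ above G″, and inspect their clarity. Adjust doses from those readings, reopening ratio and collagen content only if you can't reach both ends. Then fit your line to the measured low, middle and high standards.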